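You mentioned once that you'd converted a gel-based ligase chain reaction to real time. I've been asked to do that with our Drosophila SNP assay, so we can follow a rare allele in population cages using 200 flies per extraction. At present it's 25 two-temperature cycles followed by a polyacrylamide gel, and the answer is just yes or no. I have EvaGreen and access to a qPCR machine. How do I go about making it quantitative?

Add EvaGreen to your existing reaction, read fluorescence every cycle, and compare Cts with standards of known allele frequency. Keep your probes, ligase and buffer initially, with 1× dye in 20 µL, and extend to 40 cycles so you can see the background emerge.

Unligated probe pairs also bind dye, so start with a melt curve on a positive and a no-ligase control. If the probes are still paired at your ligation temperature, add a read above their melting point, as hot as leaves the product paired, often around 72 to 78 °C. False ligation appears to continue even there, so make this hold as short as the machine reliably allows. Confirm the product once on your gel. Collect only the green channel and keep the timings fixed, since extra seconds in either hold can raise background.

Make standards from genotyped flies at 50, 10, 2, 1, 0.5, 0.25 and 0% allele frequency, extracted like your samples. One heterozygote among 200 flies is 0.25% for an autosomal locus, so that's your target. Start with about 20 ng of RNase-treated DNA per well, measured fluorometrically, and run triplicates, with standards and water on every plate. Use one sex, because females yield more DNA and may carry stored sperm.

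Plot Ct against log frequency and use only the straight portion. A parallel reaction for the common allele lets you correct for input by plotting the Ct difference against the log allele ratio. I'd want the lowest standard at least two cycles ahead of the 0% control. If it's closer, try a ligation temperature gradient, then shorter holds or less ligase. Next, try shortening one probe on each strand to lower its Tm by 3 or 4 °C, so it binds less during the read. Keep the product's Tm at least 10 °C above the probes'.

Before following cages, test blind pools containing one, four and twenty heterozygotes among 200 flies. Sampling will often limit you more than the assay: at 1%, you expect only four copies per pool, give or take two, so take several pools at important time points.

If background remains stubborn, gap-LCR can reduce template-independent ligation, but needs redesigned probes and a polymerase and may not improve detection. Digital PCR is better for a few precise measurements, and amplicon sequencing for following several SNPs.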